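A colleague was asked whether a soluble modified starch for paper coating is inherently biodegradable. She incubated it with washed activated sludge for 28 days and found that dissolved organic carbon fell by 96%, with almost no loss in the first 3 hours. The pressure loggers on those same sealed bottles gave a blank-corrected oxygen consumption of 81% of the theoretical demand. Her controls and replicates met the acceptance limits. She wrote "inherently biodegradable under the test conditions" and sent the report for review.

Her conclusion stands. A polymer's carbon loss can mislead when it is the only evidence, because breakdown products may stick to sludge after the 3-hour check. Her bottles also recorded oxygen consumption, which sorption does not produce. Calculated as 100 × (test uptake − blank uptake)/theoretical demand, it comfortably exceeds the 60% pass level. The 15-point difference between the readouts is normal, since some carbon becomes new cells. Nothing here calls for residue analysis or a repeat. Approve the report, with 81% as biodegradation and 96% as carbon removal.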